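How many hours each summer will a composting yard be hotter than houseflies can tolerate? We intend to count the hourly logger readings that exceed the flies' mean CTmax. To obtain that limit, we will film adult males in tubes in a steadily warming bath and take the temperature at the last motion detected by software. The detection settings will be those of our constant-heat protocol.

A timing difference d, automated minus manual, at ramp rate r shifts the limit from C to C + rd. When d is positive, every hour between those temperatures vanishes from the count.

On housefly ramps with constant-heat settings, d is positive, although under constant heat it is negative. The reasons remain unsettled, but a borrowed correction would plainly raise the limit further.

Therefore, measure d by hand-scoring some ramp videos from every treatment. If the methods agree, count hours above the automated limit. If they differ, count hours above a manually scored limit.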